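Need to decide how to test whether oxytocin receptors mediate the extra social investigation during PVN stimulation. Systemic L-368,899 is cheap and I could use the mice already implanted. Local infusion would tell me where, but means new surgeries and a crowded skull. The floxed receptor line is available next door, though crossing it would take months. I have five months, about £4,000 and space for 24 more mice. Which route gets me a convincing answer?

I'd run systemic L-368,899 in the implanted mice now, then spend the 24 new mice on local infusion if it works. Breeding homozygous floxed mice would probably consume your five months.

- In month one, cross vehicle and antagonist with light off and on, counterbalanced. Give opsin-negative controls both treatments too, since a drug may change the response to the light itself, particularly if it lowers activity. Start with 5 to 10 mg/kg intraperitoneally about 30 minutes beforehand, with three days or more between sessions and a new stimulus mouse each time.
- In months two to four, implant a PVN fibre and angled cannulae over your strongest candidate target, with roughly 14 opsin and 10 control mice. Repeat the design with a selective peptide antagonist, which also addresses L-368,899's possible action at vasopressin V1a receptors. Try the hardware on a spare skull first.
- Keep month five for histology and analysis.

The convincing result is a virus by drug by light interaction, with the extra investigation over identically treated controls lost while locomotion and object investigation are preserved. If baseline sociability collapses, lower the dose.

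If the systemic result is ambiguous, or you have no clear target, use a single ventricular cannula instead, which tests central receptors with less hardware. The floxed line wins only if next door can spare adult homozygotes for local AAV-Cre and your opsin targeting is compatible. Price the housing first, as it could take much of the £4,000.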